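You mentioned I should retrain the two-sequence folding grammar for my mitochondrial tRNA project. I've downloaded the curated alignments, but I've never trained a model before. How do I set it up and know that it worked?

Training mostly means counting pairs and substitutions in trusted alignments, so it's quick. Commands depend on your package.

1. Convert the alignments to the trainer's format, usually Stockholm with a consensus structure line, and remove near duplicates.
2. Hold out about 20% for testing, split by clade so close relatives can't flatter the result.
3. Run the package's training example, then substitute your data, using pairs at roughly 60 to 85% identity, balanced across tRNA types. Use a pseudocount of 1 to avoid zero probabilities.
4. Fold the held-out pairs with both original and retrained parameters.

It worked if you recover more reference pairs without a higher proportion of false ones. Check armless tRNAs separately. If only training accuracy improves, add more diverse sequences or mix in cytosolic tRNAs.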